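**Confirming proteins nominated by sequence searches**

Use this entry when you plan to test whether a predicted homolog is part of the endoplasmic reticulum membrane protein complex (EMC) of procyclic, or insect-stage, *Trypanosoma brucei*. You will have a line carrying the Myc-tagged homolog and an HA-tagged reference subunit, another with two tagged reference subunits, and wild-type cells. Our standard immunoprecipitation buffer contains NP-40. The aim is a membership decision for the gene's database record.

1. **Resolve whole complexes first.** Treat crude membranes with 1.5% digitonin and blot a 4–12% native gel. This EMC's subunits migrate together, even one that escapes pull-downs.
2. **Probe wild-type material with both antibodies.** Anti-HA alone can mimic a complex, so shared bands don't count.
3. **Test the reference pair.** Use a single extract for the gel and both precipitations, as another lab's outcome need not be yours. If both directions work, follow up one-way homologs by depleting a reference subunit. A native band that vanishes while the protein remains supports membership, though an unaltered band is inconclusive.
4. **Precipitate the homolog and its reference partner through each tag.** Blot 1% of input, 3–10% of eluate for the captured protein and everything left for its partner. Exclude stickiness with no-tag and unrelated-protein controls.
5. **Pursue absent native bands with decreasing detergent.** Do this before retagging or downgrading the homolog, because solubilization can remove individual subunits.
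6. **Make the call.** Real members of this complex often fail one precipitation, so a two-way requirement would reject them. Record membership when co-migration repeats and either precipitation is specific.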